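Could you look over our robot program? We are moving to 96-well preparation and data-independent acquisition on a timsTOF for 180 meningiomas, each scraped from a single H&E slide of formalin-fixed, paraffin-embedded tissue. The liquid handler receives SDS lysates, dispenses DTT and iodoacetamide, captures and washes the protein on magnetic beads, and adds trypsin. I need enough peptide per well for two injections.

Move both reagent additions after the washes. Reducing and alkylating H&E lysate can cost up to 80% of your peptides, probably through eosin, before any instrument sees them.

Program SP3 bead binding in about 70% acetonitrile, two 70% ethanol washes and one acetonitrile wash. Resuspend in 50 mM ammonium bicarbonate, then run the 10 mM DTT, 20 mM iodoacetamide and trypsin incubations in turn. Yield should approach that of unstained tissue.

Evidence is limited, so pilot both orders on spare stained and unstained sections, measuring peptides fluorometrically.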